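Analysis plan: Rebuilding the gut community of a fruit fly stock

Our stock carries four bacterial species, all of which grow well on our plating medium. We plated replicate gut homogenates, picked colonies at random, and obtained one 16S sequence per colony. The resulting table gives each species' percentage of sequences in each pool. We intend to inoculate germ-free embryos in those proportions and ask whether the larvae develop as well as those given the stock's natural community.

We will use the tabulated proportions directly. A 16S table can misdirect a recipe when it derives from community RNA, because ribosome-rich cells contribute extra reads and are then oversupplied, sometimes harmfully. Here each sequence represents one colony, regardless of ribosome content. The table is already in colony-forming units, which are also the units of mixing, so no new survey is needed.

Each species' share will be its mean percentage divided by the sum of the four means. Separately grown cultures will be adjusted to equal viable density in nutrient-free buffer and combined in those fractions. Plate counts of the stock's food will determine the total dose.

The outcomes will be larval survival and weight, with the vial as the replicate. We will estimate differences from natural-community and germ-free controls, with confidence intervals, and interpret survival below germ-free as harm. Survey-based recipes have a mixed record across laboratories, so these comparisons will decide whether ours is adopted. We will also plate survivors' guts, and respond to poor performance by first reducing the commonest species.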